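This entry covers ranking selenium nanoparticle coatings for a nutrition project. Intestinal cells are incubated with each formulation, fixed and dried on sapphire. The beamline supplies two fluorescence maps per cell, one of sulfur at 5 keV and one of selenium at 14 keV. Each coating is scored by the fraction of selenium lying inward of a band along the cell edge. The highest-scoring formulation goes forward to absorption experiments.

A rushed ranking could reward particles that merely stick to the surface. If sulfur is mapped first, the cell may shrink and draw them inside its recorded boundary, inflating the score.

1. Photograph the target cells and tune the beam on others, so that you have an undamaged reference.
2. **Complete all selenium maps before any 5 keV exposure.** This matters most, because it captures particle positions before the riskier scan. Save full spectra.
3. Collect sulfur last with minimal dwell, since contraction can occur within that scan too.
4. Rephotograph, compare dimensions and inspect the slow scan direction for distortion. Findings elsewhere are mixed, so establish whether your cells are affected.
5. Align on a fiducial, then compare the sulfur edge with zinc from the selenium scan. Alignment alone corrects only drift.
6. Where the edges disagree by over roughly a beam width, build the mask from zinc or the original photograph, which predate the low-energy exposure.
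7. Divide interior selenium by whole-cell selenium using that verified mask, and only then rank the coatings.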